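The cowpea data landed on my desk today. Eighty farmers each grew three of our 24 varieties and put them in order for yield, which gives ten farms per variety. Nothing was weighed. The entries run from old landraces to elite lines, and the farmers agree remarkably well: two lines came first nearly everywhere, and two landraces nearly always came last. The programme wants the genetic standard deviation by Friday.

That agreement worries me, because ranks reveal distance only through upsets. If I estimate variety means and then fit a random-effects model weighted by inverse variance, those four entries will get huge variances and almost no weight. With both tails trimmed, my genetic SD will probably be too low.

I'll keep every entry and plot variances against means, looking for exploding tails. About 30 farms per variety generally suffice when genetic SD is below twice residual SD; above that, I may need over 100. With ten, I'll report the order and request more farms.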